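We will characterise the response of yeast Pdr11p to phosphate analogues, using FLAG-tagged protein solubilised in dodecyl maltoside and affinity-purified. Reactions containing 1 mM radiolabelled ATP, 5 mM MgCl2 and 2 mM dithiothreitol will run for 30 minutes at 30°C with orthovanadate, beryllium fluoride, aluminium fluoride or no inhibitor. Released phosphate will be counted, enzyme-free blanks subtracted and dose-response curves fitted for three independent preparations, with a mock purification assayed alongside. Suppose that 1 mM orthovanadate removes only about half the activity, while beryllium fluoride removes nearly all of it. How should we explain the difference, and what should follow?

I first wonder whether vanadate simply acts too slowly, since trapping it with ADP requires turnover. For eventual complete inhibition to leave half the product at 30 minutes, the inactivation half-time would need to be roughly 13 minutes. At 1 mM, with ATP and magnesium present at 30°C, I would expect a sensitive ABC transporter to be trapped within a few minutes, so a lag is unlikely to explain most of the gap.

Next I consider whether the vanadate stays available. Dithiothreitol can complex and reduce it, and some oligomerises at this concentration. But making an enzyme with low-micromolar sensitivity look half resistant would require losing around 99% of the monomer. Partial loss is much more likely near neutral pH over this period, shifting the apparent potency without creating the whole contrast. A vanadate-resistant contaminant would have to supply half the activity, which the mock should reveal.

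Assuming the mock is low, I would conclude that solubilised Pdr11p is only weakly sensitive to vanadate and is more effectively inhibited by beryllium fluoride. That is chemically reasonable: ADP with beryllium fluoride mimics the ATP-bound ground state, whereas ADP with vanadate mimics the hydrolysis transition state, and transporters stabilise these differently. I would report about 50% inhibition at 1 mM under these conditions, quoting a fitted IC50 only if the curve supports it. I would then use beryllium fluoride as the diagnostic inhibitor, because counting only vanadate-sensitive activity would underestimate Pdr11p about twofold.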